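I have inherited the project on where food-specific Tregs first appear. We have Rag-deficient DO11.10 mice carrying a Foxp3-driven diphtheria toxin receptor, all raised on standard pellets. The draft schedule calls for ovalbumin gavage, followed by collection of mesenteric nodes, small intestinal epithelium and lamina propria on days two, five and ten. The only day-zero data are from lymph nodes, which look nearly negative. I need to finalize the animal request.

My first need is a day zero for each gut compartment. This strain can carry a larger intestinal Treg fraction than wild type without ever meeting ovalbumin, although the thymus lacks Tregs and the spleen and nodes have few. On the draft schedule, I could mistake residents for the earliest converts. Not every lab sees this, so I will check our untreated mice beside wild-type controls.

Food contributes, so I want pellet and purified casein cohorts established before weaning, each with vehicle controls. I expect purified food to leave some background. I will record cell numbers too, since a large fraction of a sparse population may be very few cells.

Could markers spare me those animals? They could not, and Helios, Neuropilin-1 and demethylation might even make the residents look thymic. I will sample the thymus itself and confirm the transgenic receptor with KJ1-26.

Finally, a rise after gavage could reflect expansion. To show new conversion, I will give diphtheria toxin and verify gut depletion in littermates before starting ovalbumin. Those mice go on the request too.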